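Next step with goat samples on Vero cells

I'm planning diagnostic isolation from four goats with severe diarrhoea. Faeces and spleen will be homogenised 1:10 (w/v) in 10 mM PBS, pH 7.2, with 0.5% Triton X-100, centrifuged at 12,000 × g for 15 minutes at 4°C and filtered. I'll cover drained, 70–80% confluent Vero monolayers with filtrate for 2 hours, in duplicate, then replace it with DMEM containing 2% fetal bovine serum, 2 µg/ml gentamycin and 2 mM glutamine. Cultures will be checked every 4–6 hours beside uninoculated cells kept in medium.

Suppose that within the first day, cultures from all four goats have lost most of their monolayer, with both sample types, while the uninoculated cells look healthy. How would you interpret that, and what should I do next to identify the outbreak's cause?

Inoculating a drained monolayer is a method developed for extracts in saline or transport medium. It assumes that the liquid leaves both cell membranes and virions intact, and this extract does not. Triton X-100 at 0.5% is roughly thirty times its critical micelle concentration, and neither centrifugation nor filtration removes it. Tissue lipid and protein will bind some, but would have to capture nearly all of it to protect cells for two hours. Lysis is likely within minutes, and the controls stay healthy because they never meet the buffer.

The detergent also destroys viral envelopes. Peste des petits ruminants virus (PPRV), a leading suspect in goats with severe diarrhoea, would probably be inactivated during homogenisation, so diluting or passaging these extracts would not rescue it.

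Faecal toxins, bile salts or tissue breakdown products can also damage cultures. However, uniform destruction by both spleen and faeces from every animal points much more strongly to the shared buffer.

The monolayer loss is therefore best read as detergent lysis, which says nothing about the outbreak's cause. A two-hour exposure to buffer alone, with and without Triton, should confirm this. Original specimens should go promptly for PPRV RT-PCR, alongside testing for Salmonella, Clostridium perfringens toxins, coccidia, worms and age-appropriate enteric viruses. Any isolation should restart from retained or fresh material in detergent-free medium, with a matched mock inoculum, in an authorised laboratory. Suspected PPR should be reported to the veterinary authority without waiting for culture.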